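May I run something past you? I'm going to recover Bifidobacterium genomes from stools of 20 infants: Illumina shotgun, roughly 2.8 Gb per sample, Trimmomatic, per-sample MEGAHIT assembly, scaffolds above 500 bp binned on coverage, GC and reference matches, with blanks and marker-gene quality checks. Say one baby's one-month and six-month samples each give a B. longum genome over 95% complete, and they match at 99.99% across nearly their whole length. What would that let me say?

The first thing I'd weigh is what assembly and the 500 bp cutoff leave behind. They mostly lose rare organisms and repeats, which would matter if you were describing the whole community. Your claim rests on two nearly complete genomes, though. At even 5% of 2.8 Gb, a 2.4 Mb genome gets roughly 60-fold coverage, and the missing few percent can't undo a match across the rest.

I'd also ask whether the match could arise without a shared strain. Unrelated B. longum strains of one subspecies typically differ by very roughly 1%, about a hundred times your difference. Separate assemblies keep the sequences independent, and using references for binning doesn't change their bases. Carryover would have to supply enough DNA to assemble a whole genome, which is unlikely with good coverage in both samples and clean blanks. A widespread clone, such as a probiotic, is possible, so compare against the other babies and check supplement histories. That would affect the story of its origin, while the match would stand.

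You could say that this baby carried the same B. longum strain, by the usual metagenomic standard, at one and six months, most simply explained by persistence. Report the identity and aligned fraction. The remaining 0.01% is roughly 240 positions and may include assembly errors or shifts among close variants, so don't read it as five months of mutation. Two samples can't exclude loss and reacquisition, identify the source, or rule out minor strains alongside it.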